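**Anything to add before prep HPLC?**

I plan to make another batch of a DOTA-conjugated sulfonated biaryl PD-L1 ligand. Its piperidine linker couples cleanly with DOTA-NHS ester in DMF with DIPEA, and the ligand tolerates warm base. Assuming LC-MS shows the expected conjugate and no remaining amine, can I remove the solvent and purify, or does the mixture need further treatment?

**Best answer:** You can purify directly. Extra treatment becomes relevant with DOTA-p-nitrophenyl ester, which can leave conjugate bearing one to three additional p-nitrophenyl groups. In that case, you would look for LC-MS masses in steps of 121.02 above the product and clear them at 70 °C for 3 hours before HPLC.

You are using the NHS ester, so nothing in your flask supplies those groups. Since it already couples cleanly, there is also no reason to switch reagents. Keep the NHS ester, remove the solvent and run your usual C18 purification.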